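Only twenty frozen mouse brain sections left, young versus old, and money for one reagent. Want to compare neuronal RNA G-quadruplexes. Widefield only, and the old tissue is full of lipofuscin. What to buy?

Buy QUMA-1, and bleach the lipofuscin before staining. The dye prefers RNA quadruplexes and needs no secondary reagents. Its red emission does overlap lipofuscin, which could easily give you a false increase with age, so pilot on four sections and keep sixteen for the comparison.

Fix in 4% paraformaldehyde for 10 to 15 minutes if they are unfixed. Put the sections in cold, RNase-free PBS under a bright white LED lamp for 24 to 48 hours, checking an old one periodically and treating both ages identically. Permeabilise with 0.2% Triton for ten minutes, add DAPI if you have it, and photograph your chosen fields. Then stain with about 1 µM QUMA-1 for 30 minutes, rinse and reimage the same fields in the same buffer at the same exposure. The first image lets you mask the remaining lipofuscin in each cell, which also shows up in the green channel. Check your filters before ordering, as you want excitation near 555 nm and emission around 650 nm, which standard Cy3 and Cy5 cubes each only partly match.

Use one young and one old pilot section for staining, and another pair for RNase A pretreatment (100 µg/mL for an hour at 37°C), borrowing some if necessary. Most of the signal should disappear. Keep those slides in separate jars.

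Measure neuronal cytoplasm in a recognisable layer, such as CA1 pyramidal cells, so you don't need a neuronal marker. Exclude nuclei and leave a margin around granules for out-of-focus glow. Score blind and average per mouse, ideally with at least three per age. Report the result as RNase-sensitive QUMA-1 signal, since it reflects RNA abundance as well as folding.

BG4 is the better purchase if your lab already has the tag antibody and peroxidase/DAB reagents, because brightfield detection avoids the autofluorescence. It is less quantitative and also binds DNA, so it needs nuclease controls and a no-primary section to check for pigment.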